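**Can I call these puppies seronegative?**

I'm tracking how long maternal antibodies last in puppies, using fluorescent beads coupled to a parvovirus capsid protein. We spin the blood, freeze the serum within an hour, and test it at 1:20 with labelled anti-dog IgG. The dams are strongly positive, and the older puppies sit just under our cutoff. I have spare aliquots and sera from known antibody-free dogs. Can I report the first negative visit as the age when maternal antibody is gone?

**Best answer**

Not yet. Serum handled that way still has working complement, which can apparently get between bound antibody and your secondary. In mice the cost can be around two- to tenfold. A dam could lose that much and remain positive, whereas a puppy with waning antibody would turn negative too soon.

Results differ among labs and species, so try it on dog serum first:

1. Take strong, borderline and negative samples, and give half of each a single 30 minutes at 56°C before diluting.
2. Run both halves together in doubling dilutions from 1:20 to 1:160.
3. Look for unheated readings that increase on dilution, or a heated-to-unheated ratio well above that of the negatives.
4. Recalculate the cutoff for each condition from about 25 negatives, as mean + 3 SD. Your old cutoff could give false positives after heating.

If heating separates borderline samples better, retest every visit that way, probably at 1:20. Simply diluting can rescue abundant IgG, but it thins out antibody that is already scarce. Describe any remaining negatives as "not detected under these conditions."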